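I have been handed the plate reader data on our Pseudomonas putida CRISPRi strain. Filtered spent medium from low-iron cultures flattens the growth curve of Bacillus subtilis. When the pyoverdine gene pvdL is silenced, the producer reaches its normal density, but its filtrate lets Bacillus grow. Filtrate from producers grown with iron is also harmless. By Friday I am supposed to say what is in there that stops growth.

Silencing a gene removes everything that depends on it, which here may include other products that need pyoverdine's machinery or signalling. Iron represses the same pathway, so my two controls make only one point.

What I need most is pyoverdine on its own. I will bind it to C18, wash with water, elute with 70% acetonitrile, dry it and check its purity by HPLC. Then I will repeat the Bacillus curves at doses bracketing the level in the filtrate wells, with iron-saturated pyoverdine and solvent as controls.

I also want filtrates from several low-iron media, compared in one assay broth. One rich in pyoverdine but harmless would argue that pyoverdine is insufficient. Finally, I will fractionate active and knockdown filtrates and assay every fraction.

If realistic doses flatten the curve and the activity purifies with pyoverdine, I can name it. That may well happen, since I have no good estimate of how often the genetics misleads. A slight lag will not do. For Friday, I can say that an unidentified inhibitor requires pvdL and low iron.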